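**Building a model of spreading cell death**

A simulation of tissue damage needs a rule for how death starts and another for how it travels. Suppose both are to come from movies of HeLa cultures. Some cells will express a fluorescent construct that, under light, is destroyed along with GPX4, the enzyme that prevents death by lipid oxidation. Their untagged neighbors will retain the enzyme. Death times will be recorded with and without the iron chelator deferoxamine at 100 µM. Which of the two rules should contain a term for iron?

Before fitting either rule, add wells containing 100 µM 2,2′-bipyridyl, a chelator that crosses membranes. In HeLa cells undergoing light-driven GPX4 degradation, bipyridyl protects both the triggered cells and their neighbors, whereas 100 µM deferoxamine inhibits only the spread. A model fitted to deferoxamine alone would omit iron from initiation and wrongly predict that iron removal cannot prevent the first deaths.

Laboratories differ in what they find, so run vehicle and both chelators on one plate of your own cells, with and without light, at 0.1% DMSO throughout. Mark expressing cells beforehand, because their fluorescence will disappear. Plot percent death against time separately for marked cells and neighbors, and compare the areas under the curves. A pooled curve can disguise reduced spread as modest protection of every cell.

If only bipyridyl saves the marked cells, verify that GPX4 is still degraded in its presence. Since it also binds other metals, seek matching protection from the lipid antioxidant ferrostatin-1, trying 3–5 µM before illumination. When these controls agree and neighbors are also protected, put iron in both rules.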